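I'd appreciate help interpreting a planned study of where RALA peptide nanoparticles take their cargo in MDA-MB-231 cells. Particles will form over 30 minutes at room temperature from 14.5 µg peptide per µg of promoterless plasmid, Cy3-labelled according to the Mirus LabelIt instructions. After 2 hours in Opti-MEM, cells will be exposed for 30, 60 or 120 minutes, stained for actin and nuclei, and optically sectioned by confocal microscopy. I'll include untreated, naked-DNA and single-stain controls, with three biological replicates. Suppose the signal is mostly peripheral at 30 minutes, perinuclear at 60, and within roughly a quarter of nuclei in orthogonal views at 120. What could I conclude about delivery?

You could conclude that RALA carries DNA into these cells, with cargo gathering around the nucleus by an hour and reaching roughly a quarter of nuclei by two, provided naked DNA shows little uptake. Orthogonal views distinguish signal inside nuclei from signal above or below them, and your controls cover autofluorescence and bleed-through.

Could Cy3 change the particles? Standard labelling adds roughly one dye per tens to hundreds of base pairs and leaves the phosphate charges intact. Your peptide supplies roughly tenfold excess positive charge, so packaging should be essentially unchanged. The images therefore give a fair account of where RALA takes DNA, with expression being a separate measurement.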